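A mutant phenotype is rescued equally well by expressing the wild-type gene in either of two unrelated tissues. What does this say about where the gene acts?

It suggests that the gene can act non-cell-autonomously, most likely through something secreted or diffusible, or by clearing a circulating metabolite. Either tissue is sufficient when supplied with the transgene, but neither is necessarily the normal source.

The main alternative is that both promoters leak into the same relevant cells, especially at high copy number. The tissues could also normally act redundantly, or compensate for the defect by separate routes.

To distinguish these, check where the endogenous gene is expressed and repeat the rescue with tagged, single-copy transgenes. Then remove the gene from each tissue separately and from both together. A defect after one knockout identifies a required site, a defect only after both indicates redundancy, and no defect points to another source, provided the knockouts worked.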